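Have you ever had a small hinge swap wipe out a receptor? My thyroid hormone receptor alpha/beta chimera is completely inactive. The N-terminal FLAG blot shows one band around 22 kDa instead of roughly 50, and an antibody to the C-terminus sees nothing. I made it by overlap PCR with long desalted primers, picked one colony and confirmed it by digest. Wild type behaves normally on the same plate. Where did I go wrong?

My best bet is a frameshift at the overlap junction, introduced by a primer. Long desalted oligos often include molecules missing a base, which a digest won't reveal. A stop shortly after the hinge begins would give roughly your 22 kDa FLAG product, with no C-terminal epitope or ligand-binding domain. Your swap probably hasn't been tested yet.

The quickest check is to sequence the whole plasmid, then compare it with your primer order and translate from FLAG onward. That separates these possibilities, likeliest first:

1. The clone carries a synthesis or PCR error. You will see an indel or nonsense mutation absent from your design, probably within a primer. Sequence four to six more colonies, since one is likely to be correct.

2. The error is in the design. The clone matches your primers, but the junction is out of frame, so every colony will share the problem. Assemble and translate the chimera in software, then order corrected primers.

3. The protein is being cleaved at the new hinge. This is much less likely, because I'd expect some full-length protein or a C-terminal fragment. Pursue it only if the sequence is perfect. Lyse directly into hot SDS sample buffer, and if full-length protein appears, use more protease inhibitors in future extracts. If it doesn't, move the junctions a few residues.

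If no colony is clean, rebuild with PAGE-purified primers and a proofreading polymerase, or order the hinge as a synthetic fragment with 20 to 30 bp overlaps for Gibson assembly. The fragment is often cheaper when the primers are very long.

Before repeating the assay, verify the entire coding sequence and look for the 50 kDa band with both antibodies. Then run a T3 dose response beside wild type. If the full-length chimera is still weak, check its location by FLAG staining, because the hinge carries a nuclear localization signal.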